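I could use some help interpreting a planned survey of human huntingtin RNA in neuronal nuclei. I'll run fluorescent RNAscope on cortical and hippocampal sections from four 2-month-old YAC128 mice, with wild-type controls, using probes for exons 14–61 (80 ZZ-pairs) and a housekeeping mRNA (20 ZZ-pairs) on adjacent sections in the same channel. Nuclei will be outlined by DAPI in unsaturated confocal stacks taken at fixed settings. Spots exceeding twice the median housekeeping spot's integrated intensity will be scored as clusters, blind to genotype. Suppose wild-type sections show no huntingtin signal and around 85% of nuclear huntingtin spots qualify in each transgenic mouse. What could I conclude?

The cluster threshold assumes that one huntingtin molecule is about as bright as one housekeeping molecule. In RNAscope, however, each bound ZZ-pair builds its own amplification tree, so integrated intensity rises roughly with the number of pairs bound. With 80 pairs against 20, a single huntingtin transcript could be roughly four times as bright as the reference spot, while your cutoff is only twice the reference.

Incomplete probe access will change that ratio, but huntingtin would need to bind probes only about half as efficiently just to bring its typical single molecule down to the threshold. Most isolated transcripts could therefore qualify, and 85% is quite plausible with no clustering at all. Fixed settings, unsaturated images and blinding all preserve this bias. The blank wild-type sections establish probe specificity, but say nothing about molecules per spot.

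A better reference is the intensity of isolated cytoplasmic huntingtin spots, detected with the same probe in the same sections. Look for nuclear spots that are several times brighter and physically larger than those. Alternatively, repeat with a 20-pair huntingtin probe. One or two bright foci per nucleus may simply be transgene transcription sites, which an intronic probe would help identify.

As planned, you could conclude that human huntingtin RNA is present in cortical and hippocampal nuclei, but not that it forms clusters, or that 85% of its spots contain multiple molecules.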